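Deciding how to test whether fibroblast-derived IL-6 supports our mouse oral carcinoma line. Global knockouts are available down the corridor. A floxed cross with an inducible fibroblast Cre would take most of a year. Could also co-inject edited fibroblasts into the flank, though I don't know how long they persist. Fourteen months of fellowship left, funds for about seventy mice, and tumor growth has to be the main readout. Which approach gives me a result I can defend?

I'd use the global knockouts to establish whether host IL-6 matters, then co-inject fibroblasts to test the source. The inducible cross would leave almost no time for tumor experiments.

- Start with about twelve knockouts and twelve wild-type littermates, checking that they match your line's background and that your usual variance supports those numbers. Measure tumors blind. Run an IL-6 ELISA on the carcinoma's conditioned medium first, since its own output could mask a host effect.
- Get both flank and oral implantation approved, because a host effect can show at one site and not another, and it's hard to predict which. Begin where you plan to co-inject. If growth is equal there, use 24 of the co-injection mice to compare genotypes at the other site before concluding that host IL-6 doesn't matter.
- Meanwhile, use nine mice to test persistence. Co-inject labeled fibroblasts with tumor cells at about 3:1 and examine three tumors each on days 7, 14 and 21. Transferred fibroblasts often dwindle within a few weeks, so make early growth your prespecified comparison if yours do.
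- If host IL-6 matters at the first site, spend the remaining 36 or so on knockout hosts given tumor cells alone, with wild-type fibroblasts, or with IL-6-deficient fibroblasts, split across two independent fibroblast preparations. Early-passage oral fibroblasts from the colony down the corridor would save you the editing.

Faster growth only with IL-6-competent fibroblasts supports the claim that fibroblast IL-6 promotes this tumor at that site, although showing that endogenous fibroblasts are the essential source would still take the conditional cross.

If the fibroblasts vanish within a week, put those last mice into IL-6 neutralization versus isotype in wild types, and identify the producing cells by in situ hybridization.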